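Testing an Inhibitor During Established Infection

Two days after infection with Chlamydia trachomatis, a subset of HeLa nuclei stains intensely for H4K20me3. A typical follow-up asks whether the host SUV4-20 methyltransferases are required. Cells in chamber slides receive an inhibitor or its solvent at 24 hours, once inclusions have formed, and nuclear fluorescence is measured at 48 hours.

Deliver the inhibitor without feeding the cells. Remove a small portion of each chamber's medium, blend in stock or solvent, and put it back. Reserve infected and uninfected chambers that receive no handling.

These precautions are needed because a medium change at 24 hours lessens the hypermethylation seen a day later. Changing every chamber keeps the solvent control valid, yet understates the response to infection and narrows the measurable range. Only unhandled chambers expose this shortfall, so retain them even when replacement is unavoidable, and compare the solvent control against them first.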